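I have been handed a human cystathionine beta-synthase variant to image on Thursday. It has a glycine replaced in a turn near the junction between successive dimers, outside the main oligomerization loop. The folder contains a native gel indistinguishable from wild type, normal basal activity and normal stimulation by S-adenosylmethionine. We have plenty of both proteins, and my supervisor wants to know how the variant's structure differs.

My instinct is to copy our filament project, but what in this folder actually requires filaments? Dimers of this enzyme can catalyze and respond to S-adenosylmethionine on their own. A clear dimer shift on the gel would have told me something, whereas oligomer bands cannot promise long polymers on a grid. I could have all these results and still see almost nothing but dimers.

So I will start with the filament model. Does this glycine move on assembly, or hold the backbone in position against the neighbor? Either makes it an interface residue, regardless of its being outside the loop.

Next I will melt both proteins side by side, with a known nonpolymerizing construct if we have one, and subtract the wild-type melting temperature from the variant's. Heating relieves this enzyme's autoinhibition, so I will also preheat aliquots across a temperature range, assay them and compare the half-activation points. Drops of several degrees would add to my suspicion, though a less stable domain could produce them too.

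If the mapping confirms a contact, Thursday's first job is blob picking at dimer size, all the more so if stability is down. I will measure the dimer's longest axis, make the box 1.5–2 times that, and run a second, larger pick for tetramers. Helical symmetry stays off.

I will add tracing only if raw micrographs or reference-free classes show filaments. To interpret their absence, I need wild type frozen in the same buffer at the same concentration. If I cannot tell weak association from freezing damage, mass photometry or a concentration series should help.

The activator sample gets a solubility check and then its own screen, since ligand might encourage short filaments or precipitate the protein.

The evidence behind this caution is thin, and some interface variants do polymerize. I will promise no proportions and draw no conclusions about cells.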